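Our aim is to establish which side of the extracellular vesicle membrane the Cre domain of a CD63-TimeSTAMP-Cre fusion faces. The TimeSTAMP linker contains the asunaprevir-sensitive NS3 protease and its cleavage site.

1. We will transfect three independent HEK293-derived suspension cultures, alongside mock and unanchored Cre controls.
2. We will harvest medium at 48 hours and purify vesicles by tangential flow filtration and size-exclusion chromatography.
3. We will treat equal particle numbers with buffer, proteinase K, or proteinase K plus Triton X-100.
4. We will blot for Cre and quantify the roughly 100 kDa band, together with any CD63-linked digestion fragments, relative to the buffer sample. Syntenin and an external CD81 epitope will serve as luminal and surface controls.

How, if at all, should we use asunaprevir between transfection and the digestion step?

The roughly 100 kDa band is the intact fusion, so the readout depends on Cre remaining attached to CD63. In TimeSTAMP, NS3 cuts its own linker by default, and asunaprevir stops it. Without the drug, I would expect much of the Cre to be released soon after synthesis, leaving little full-length protein even in the buffer sample.

Could I simply follow free Cre instead? That would mislead, because Cre released on the outside would be lost during purification, while soluble Cre could be packaged inside regardless of the fusion's orientation. Protection would then say little about the anchored domain. The unanchored control can reveal such passive loading, but it cannot restore the missing link. Likewise, syntenin and CD81 show whether the vesicles are sealed and the digestion worked, but both could behave perfectly with no intact fusion present.

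I next wonder whether dosing the cultures alone would suffice. Asunaprevir binds reversibly, whereas cleavage is permanent. Tangential flow filtration and size-exclusion chromatography both remove small molecules, and the protease remains tethered beside its cleavage site. Cold handling would slow cutting, and some drug might linger in the membranes, but I would not rely on either through hours of processing and storage. If exposed linkers lost the drug faster than luminal ones, washout could even bias the surviving band towards an inward orientation.

Would keeping the drug present spoil the digestion? Proteinase K is structurally unrelated to NS3, so I do not expect meaningful inhibition, and the CD81 and Triton results would expose it. A small, matched amount of DMSO should not open the vesicles, which syntenin will confirm.

I am confident the drug is needed during expression, and fairly sure it is worth maintaining afterwards. I would add asunaprevir at transfection, at around 1 to 3 micromolar, refresh it at 24 hours, and keep that concentration in the filtration, chromatography, storage and digestion buffers, treating the controls identically. My one precaution would be to blot a small aliquot of purified vesicles for a clear full-length band before committing the rest to digestion.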